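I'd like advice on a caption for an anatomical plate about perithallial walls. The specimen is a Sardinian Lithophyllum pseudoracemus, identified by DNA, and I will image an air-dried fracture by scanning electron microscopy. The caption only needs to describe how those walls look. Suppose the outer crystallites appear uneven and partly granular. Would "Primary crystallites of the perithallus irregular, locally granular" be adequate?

Yes, it would. Trouble arises when such a view is used to declare rhomboidal plates absent from a whole specimen, because in this species the hypothallus shows regular plates even while the perithallus looks irregular. Findings vary among laboratories, so a broader claim would call for checking the tissues of your own sample. Your identification rests on DNA, however, and your caption names the tissue and claims nothing beyond it. Photograph representative walls face-on, add a scale bar, and use the caption as written.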